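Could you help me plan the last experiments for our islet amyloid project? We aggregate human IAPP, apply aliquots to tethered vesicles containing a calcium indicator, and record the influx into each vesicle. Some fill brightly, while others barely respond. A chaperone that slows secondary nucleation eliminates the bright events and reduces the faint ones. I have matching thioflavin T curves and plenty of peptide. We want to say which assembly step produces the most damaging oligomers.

The chaperone may be neutralising those oligomers after they form. Blocking fibril surfaces should spare primary production, so the bright events could be primary products despite vanishing completely.

Start with timing. Sample from early lag to plateau at several IAPP concentrations, comparing inhibited reactions at their own half-times. Count bright and faint events separately and plot each against fibril mass. A substantial rise before fibrils accumulate suggests primary formation, whereas secondary products should rise with them.

Next, add about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should now dominate, and primary products should become scarce.

Then try a chemically unrelated secondary-nucleation inhibitor, which should selectively reduce the secondary population. Finally, add your chaperone to preformed aggregates containing both populations. Losing bright events there shows that it acts after formation, although it proves neither binding nor disassembly.

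The evidence for this approach comes from recombinant Aβ42, so let these tests decide for IAPP. Until they agree, report that the bright activity was abolished and its origin is unresolved.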